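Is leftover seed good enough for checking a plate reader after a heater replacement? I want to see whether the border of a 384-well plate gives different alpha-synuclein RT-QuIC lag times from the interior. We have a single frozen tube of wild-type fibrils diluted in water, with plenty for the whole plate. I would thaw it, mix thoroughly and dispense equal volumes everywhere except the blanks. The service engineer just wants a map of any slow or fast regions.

Yes, that will do the job. You may find that the whole plate comes up earlier than you are used to, since freezing and thawing water-diluted recombinant fibrils shortens lags in at least one version of this assay. People get into trouble when they combine thawed and fresh dilutions in a calibration, or estimate the mass in a thawed sample from fresh standards.

What settles your case is that one mixed tube supplies the entire plate. Border and interior receive seed with an identical past, so freezing cannot create a difference between them. Your map also makes no claim about how much seed is present.

Use one batch of reaction mix, load promptly in an order unrelated to position, and seal carefully so that evaporation doesn't imitate a heating fault. Scatter the blanks across both regions. Afterwards, subtract the plate's median lag from each seeded well's lag and plot the differences by position, looking for rings or gradients that exceed the scatter among neighbours.

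Use the leftover tube and send the engineer that map.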